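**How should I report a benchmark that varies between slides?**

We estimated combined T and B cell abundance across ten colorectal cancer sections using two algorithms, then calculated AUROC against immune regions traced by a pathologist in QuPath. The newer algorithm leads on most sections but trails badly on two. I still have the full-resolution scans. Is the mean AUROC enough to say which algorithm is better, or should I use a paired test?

**Best answer:** Get the disagreements blindly regraded before summarizing anything. Collect untraced spots that either algorithm scores unusually high, the same number of random spots, and some traced positives. Shuffle their spot-sized crops, hide groups and scores, and have a different pathologist assign infiltration grades of 1 to 3.

Tracings sometimes leave out a whole dense infiltrate, so your newer algorithm could be trailing because it is right. Disputed spots that outgrade random ones (one-sided rank-sum test) and resemble traced positives support that explanation. Grades near the random group suggest genuine false positives. Never change labels on predictions alone.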